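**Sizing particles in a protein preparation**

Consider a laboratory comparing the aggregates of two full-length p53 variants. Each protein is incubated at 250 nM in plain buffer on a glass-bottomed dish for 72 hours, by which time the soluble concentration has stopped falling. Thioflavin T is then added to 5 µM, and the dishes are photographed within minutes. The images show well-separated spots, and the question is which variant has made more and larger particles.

The standard staining procedure is appropriate here. ThT can distort such a comparison when it is present while dilute protein assembles. Under those conditions, 10 µM can inhibit p53 aggregation, and live imaging should start near 1 µM. These particles, however, finished forming before they encountered any dye.

Keep the 5 µM stain. Use identical staining times, exposures and detection thresholds for both variants, and include a blank of buffer and dye. Count the spots per field, measure their areas, and compare the variants across independently prepared dishes.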